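Prototype fitting is meant to locate the parts of a picture that attract people's memories of a dot. The analyst chooses how many attracting points exist. With too few, the fit merges neighbouring regions and misplaces them. In general, estimates shift to accommodate any structure dictated to them.

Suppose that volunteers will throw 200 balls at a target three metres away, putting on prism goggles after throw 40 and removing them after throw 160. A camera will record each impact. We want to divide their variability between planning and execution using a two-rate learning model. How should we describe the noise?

Choosing constant variances would also dictate a structure.

| Role | Dot memory | Throwing |
|---|---|---|
| Imposed | Number of points | Unchanging planning noise |
| Missed | Further regions | Extra variability early in learning |
| Distorted | Locations | Noise shares |

With cursor rotations, fast planning noise appears to rise with the fast state's magnitude, and constant fits overstate execution noise and understate planning noise. With prisms this is a suspicion to test.

Fit three versions: constant noise, error-dependent execution noise, and fast planning variance s² + κ²x_f², where x_f is the fast state. Subtract the noise-free trajectories and calculate lag-one autocovariance in windows of about 21 throws. Its time course should be more telling than AIC, rising early for planning noise and dropping for execution noise. Choose the version whose simulations match the group's pattern.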